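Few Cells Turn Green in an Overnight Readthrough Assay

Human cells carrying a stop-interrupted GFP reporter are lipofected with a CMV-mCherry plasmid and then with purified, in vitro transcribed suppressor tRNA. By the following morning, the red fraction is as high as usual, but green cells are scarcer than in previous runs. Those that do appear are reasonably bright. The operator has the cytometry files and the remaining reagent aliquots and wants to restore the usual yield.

A readthrough signal requires enough functional tRNA inside each cell. When cells must transcribe that tRNA by Pol III from a plasmid that also bears a strong Pol II cassette, the positive fraction can drop while the marker looks healthy. Here the tRNA is supplied as finished RNA, so there is no plasmid-borne Pol III gene to inhibit. Keep the marker plasmid and troubleshoot this as an ordinary RNA transfection.

1. Confirm the live-cell gate, and set the GFP threshold using cells given the marker alone.
2. Run the tRNA on a denaturing gel and remeasure its concentration. Replace it if it is degraded.
3. Refold a fresh aliquot by your established procedure, using RNase-free solutions.
4. Check cell density, then titrate RNA and lipid alongside a batch known to work. Assess uptake with a labeled RNA, because mCherry reports only the earlier DNA delivery.

Adopt the condition that restores the green percentage among live cells without harming viability.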